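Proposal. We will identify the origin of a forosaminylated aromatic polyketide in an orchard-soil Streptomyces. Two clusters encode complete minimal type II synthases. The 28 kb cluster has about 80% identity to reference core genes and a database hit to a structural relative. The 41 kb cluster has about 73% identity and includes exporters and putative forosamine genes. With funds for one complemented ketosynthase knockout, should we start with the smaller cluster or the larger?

Review. The choice sets overall likeness against possession of a distinguishing capability. Likeness among common components probably arises mostly from shared ancestors, and can survive a change of product. Both advantages of the smaller cluster could be of that kind, so your only mutant might leave production untouched.

Start with the larger, provided that tblastn finds all five forosamine enzymes there, with a glycosyltransferase nearby. A producer may have poorer scores across its core and no hit to a related compound. State the hypothesis that this one cluster makes the whole molecule. Because the record across laboratories is uneven, keep that provisional until the knockout removes the compound and complementation restores it.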